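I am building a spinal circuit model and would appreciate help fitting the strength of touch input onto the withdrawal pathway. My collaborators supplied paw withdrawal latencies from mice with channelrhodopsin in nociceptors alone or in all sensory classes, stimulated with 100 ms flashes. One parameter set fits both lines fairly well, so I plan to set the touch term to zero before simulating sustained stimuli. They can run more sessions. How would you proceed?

Keep that term until you have data from gradually rising light. Flashes impose synchronous firing, and lines that agree under those conditions can diverge sharply under a ramp.

Ask for at least seven ramps per mouse, counterbalanced with pulses, from a mounted source with a fixed spot. Intensity should increase linearly from zero over 15 s and end at withdrawal. Both lines need an identical slope, initially tuned for responses at roughly 1–2 s in the faster one. Request full-length exposures in opsin-negative animals as a heat control.

From the ramps, extract every mouse's median latency and its standard deviation divided by its mean. Compare the lines on both, then require your model to reproduce both, along with the cumulative distributions for each waveform. Matching typical latency while missing within-animal scatter is a failed fit. Enter nonresponses as censored at 15 s to preserve the tail.

Even a clear separation would not prove inhibition by touch fibers. That mechanism is untested, the behavioral evidence is sparse, and your model should also consider opsin desensitization.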